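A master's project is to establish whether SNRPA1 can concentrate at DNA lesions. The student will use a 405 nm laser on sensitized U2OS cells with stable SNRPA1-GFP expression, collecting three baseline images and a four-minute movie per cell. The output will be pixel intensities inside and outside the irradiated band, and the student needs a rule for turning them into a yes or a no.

The usual rule is to irradiate untreated cells and say no if the band fails to brighten. Its flaw is that this line shows little or no stripe untreated, although the fusion can be recruited.

Consider what makes up the signal. After background subtraction, band intensity is roughly its initial value multiplied by overall fading and by local enrichment. Dividing by the initial value removes the first factor, and the whole nucleus estimates the second. Enrichment is therefore R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)].

Enrichment in turn needs both available protein and somewhere for it to bind, so R near one speaks only for the condition tested. Inhibiting transcription or splicing reveals the stripe, possibly by freeing SNRPA1 or by adding binding sites.

The rule must therefore span conditions. Give parallel dishes vehicle, 50 μM DRB or 100 nM spliceostatin A for one hour, and irradiate them and a GFP-only control identically. If R rises beyond the noise of undamaged regions only with drug, answer yes, inhibitor-dependent. If it stays flat throughout, confirm damage with γH2AX and test transient expression at roughly two to four times the stable level before answering no.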